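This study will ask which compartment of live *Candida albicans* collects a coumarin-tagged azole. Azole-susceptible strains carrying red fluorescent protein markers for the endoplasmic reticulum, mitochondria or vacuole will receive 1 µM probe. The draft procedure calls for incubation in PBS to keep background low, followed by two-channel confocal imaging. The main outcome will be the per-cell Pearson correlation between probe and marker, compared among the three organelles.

Probe loading will take place in YPAD rich medium, replacing the PBS incubation in the draft. At 1 µM, this probe does not clearly label susceptible *C. albicans* in PBS, even when glucose is supplied. Correlations from such images would largely describe noise and autofluorescence, and could wrongly suggest that the drug avoids every organelle.

Overnight cultures will be diluted 1:50 in YPAD and shaken at 30 °C for two hours before probe is added directly. Loading will stop at two hours for all strains, ahead of the sharp increase that the more potent enantiomer shows beyond about 150 minutes. Washing and mounting in PBS will reduce background from the medium.

Each session will include the susceptible parent with probe, unstained cells, and marker-only cells, all acquired at fixed settings. If the parent is unlabeled, the session will be repeated. A marker strain that stays dark beside a labeled parent will be checked in PBS, PBS with 2% glucose, and YPAD.

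Correlations will be calculated within cell outlines, using only sessions in which probe signal clearly exceeds the unstained background.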